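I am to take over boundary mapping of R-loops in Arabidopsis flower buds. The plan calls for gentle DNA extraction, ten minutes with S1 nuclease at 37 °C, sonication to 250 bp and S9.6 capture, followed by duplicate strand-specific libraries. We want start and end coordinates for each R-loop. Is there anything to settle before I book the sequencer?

What will those coordinates physically be? They will be places where an enzyme finished cutting, on molecules that survived well enough to be captured. So I am relying on its restraint as much as its activity. Any trimming agent that fails to respect the thing it outlines can change both the outline and the yield, and the reads will still align perfectly well.

For me, the thing to be preserved is the RNA–DNA hybrid. S1 gives weak enrichment at established peaks and puts boundaries in the wrong place. Cutting within the hybrid would explain that, though it hasn't been shown. I would like to think that ten minutes is too brief to matter, but the misplacement occurs in digests that short. My duplicates could agree and both be wrong. Other conditions might suit S1, but I have none to rely on.

So I will switch to mung bean nuclease, which removes the displaced strand and cuts the junctions, and still leaves hybrids recoverable the next morning. I'll use 5 U of the TaKaRa enzyme in 100 µl, overnight at 37 °C, and clean up with phenol-chloroform. Before committing the buds, I'll digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Read starts should stack at the junction I designed.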